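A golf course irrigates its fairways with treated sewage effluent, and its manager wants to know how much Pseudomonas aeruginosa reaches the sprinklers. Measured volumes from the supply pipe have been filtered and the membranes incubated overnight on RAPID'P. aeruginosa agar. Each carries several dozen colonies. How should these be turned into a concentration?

Counting blue-green colonies, as is usual, misses most effluent P. aeruginosa, which are brown-tinged. Purely blue or green colonies are mostly other organisms.

Counting blue, green and brown together gives N = T + F, where T represents targets and F impostors. Restreak each directly on the same agar (41.5 °C, 21 ± 3 hours). Nearly all targets regrow, whereas many impostors that grew on the membrane fail, removing roughly N/4. The number regrowing in those colours, R, therefore approximates T, so

CFU/100 mL ≈ 100R / millilitres filtered.

Evidence is limited, so check some identities by MALDI-TOF.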